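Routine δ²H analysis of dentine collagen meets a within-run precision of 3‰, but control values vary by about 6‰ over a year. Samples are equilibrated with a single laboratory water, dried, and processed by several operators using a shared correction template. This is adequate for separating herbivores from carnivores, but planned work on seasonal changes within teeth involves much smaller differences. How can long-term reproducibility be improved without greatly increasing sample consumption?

The best improvement is to normalise every run against two collagen standards treated exactly like the samples, which uses no extra dentine. The additional long-term scatter most likely comes from residual moisture and re-exchange with seasonally changing laboratory air, followed by operator differences, evaporating equilibration water and reactor ageing.

Start by plotting existing control values against date, humidity, operator and reactor changes. Annual cycles suggest air exposure, operator offsets suggest handling, and a steady rise suggests evaporating water. If polyethylene moves too, look at the instrument.

Then make these changes, in order:

1. Prepare two large, homogeneous collagen batches that bracket the samples, ideally 100‰ apart, plus a third as an independent control. Run three or four of each per batch.
2. Fix the equilibration and drying conditions. Ideally, dry under vacuum in a sealable autosampler and backfill with helium. Otherwise, use a timed transfer of a few minutes into a zero-blank autosampler.
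3. Store the water in sealed, single-use aliquots.
4. Measure the exchangeable fraction on standards and spare dentine using two waters about 1000‰ apart. Online equilibration at 60°C can give only 5 to 10% for collagen, so a template assuming 20% would overcorrect. This varies between labs, so use your own value. Repeat quarterly, keeping single-water treatment for precious samples.
5. Match sample and standard weights within about 10%, typically at 0.3 to 0.5 mg, and lock the template so that everyone applies the same corrections.
6. Consider a chromium reactor if you use glassy carbon, because it prevents hydrogen loss as HCN. Run an overlap set, since values will shift.

For the seasonal work, analyse all increments from a tooth in one run, in random order, with controls every eight to ten positions. Differences within that tooth then depend on your 3‰ precision, with the run offset cancelling. Two single measurements must differ by about 8‰ for 95% confidence, or 6‰ with duplicates, so save replication for apparent peaks and troughs.

A long-term reproducibility of 3 to 4‰ is a reasonable target. Pilot two or three teeth first, and use sequential enamel oxygen if the hydrogen signal proves too small.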